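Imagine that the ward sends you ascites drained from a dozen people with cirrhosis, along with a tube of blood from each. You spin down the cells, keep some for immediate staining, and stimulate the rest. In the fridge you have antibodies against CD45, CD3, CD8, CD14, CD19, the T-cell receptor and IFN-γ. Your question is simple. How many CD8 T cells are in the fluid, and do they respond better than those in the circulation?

A quick analysis would shortchange the fluid on both numbers and function, because most of you would dump CD14. In ascites, perhaps a quarter of CD8 T cells wear it, seemingly taken from myeloid cells, and they are among the best cytokine producers. Blood has very few, so your error falls on one side of the comparison.

So give CD14 its own colour, block Fc receptors and dump only CD19. Take lymphocytes by scatter, tight singlets, live cells, CD45, dump-negative, CD3 and CD8. Scatter and CD3 have now dealt with your monocytes. Next, look at CD14, placing the boundary with a fluorescence-minus-one control. Check for doublets by comparing size, CD45 and receptor staining with the other CD8 cells. Report both subsets and the total, with and without stimulation.

What would dumping cost? Multiply the CD14-positive fraction by the gap between the subsets' response rates. Suppose that fraction is a quarter and the gap is twenty points. You lose five points. Laboratories don't all find the same abundance, so measure it fresh in every patient.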